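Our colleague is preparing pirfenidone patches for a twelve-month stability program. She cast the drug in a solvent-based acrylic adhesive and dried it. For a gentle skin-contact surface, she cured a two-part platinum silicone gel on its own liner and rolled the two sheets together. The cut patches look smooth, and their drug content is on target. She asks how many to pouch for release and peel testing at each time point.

Rebuild the patches before allocating them. Silicone that has already cured bonds poorly to acrylic and can remain on the skin at removal, so she risks spending a year testing a faulty construction. Dry the matrix uniformly to under 1% residual solvent, spread freshly mixed liquid silicone directly on it, and cure at 80 °C for 20 minutes. Aim for 15–20 mg/cm², since leftover solvent and thin coats risk incomplete cure, and 10 mg/cm² is borderline. Confirm clean peeling, drug content and release, then plan the sampling around that batch.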